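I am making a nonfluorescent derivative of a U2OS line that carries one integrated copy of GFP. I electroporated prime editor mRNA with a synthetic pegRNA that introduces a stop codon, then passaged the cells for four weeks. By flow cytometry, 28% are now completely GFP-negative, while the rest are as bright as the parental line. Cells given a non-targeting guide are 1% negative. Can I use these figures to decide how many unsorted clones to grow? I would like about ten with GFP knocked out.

Reporter signal falls after prime editing for two main reasons. The gene may have been permanently changed, or a nickase still being directed to it may be lowering protein output without any edit, even with normal mRNA. The second effect matters in freshly transfected cells, where it calls for a control pairing the same pegRNA with a nickase that lacks reverse transcriptase.

Your editor and guide were delivered as RNA four weeks ago. They and the editor protein have long since been degraded or diluted away, so that control would add little. With one GFP copy per cell, you can read the dark fraction as stable loss in the usual way.

Allowing for the control gives (0.28 − 0.01)/(1 − 0.01), or about 27%. If dark and bright cells clone equally well, you need 10/0.27, or roughly 37 established clones, to expect ten knockouts. Grow about 50 for a margin. Sequence the target in those you keep, as you normally would, to distinguish the intended stop codon from an indel.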